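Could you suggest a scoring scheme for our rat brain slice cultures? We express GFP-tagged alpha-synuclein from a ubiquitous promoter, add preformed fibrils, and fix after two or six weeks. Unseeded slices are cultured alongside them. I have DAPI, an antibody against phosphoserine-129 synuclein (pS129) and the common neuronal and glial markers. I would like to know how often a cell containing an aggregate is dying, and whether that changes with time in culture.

Most people would count GFP/pS129 double-positive bodies, but that filter can remove the very cells you want. In seeded synuclein-GFP mice, a small minority of inclusions lacks pS129, and these often adjoin pyknotic nuclei. Whether rat slices behave similarly is uncertain, so let your scoring test it.

1. Hide pS129 while choosing fields and marking bright, compact or flame-shaped GFP. Take size and brightness cutoffs from the unseeded slices.
2. Link each somatic inclusion to its nucleus in three dimensions. Record pyknosis and pS129 separately, retaining negative cells.
3. Divide pyknotic inclusion-bearing cells by all inclusion-bearing cells for each donor rat. Repeat with only pS129-positive cells to see what the filter would cost.
4. Check negative objects with anti-GFP for autofluorescence, ubiquitin for aggregation and TUNEL for death.
5. Stain sister slices for NeuN, GFAP and Iba1, and split both time points by host. In mice, astrocytes with inclusions far outlive neurons with them, so a lower pooled fraction at six weeks could simply reflect which cells remain.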